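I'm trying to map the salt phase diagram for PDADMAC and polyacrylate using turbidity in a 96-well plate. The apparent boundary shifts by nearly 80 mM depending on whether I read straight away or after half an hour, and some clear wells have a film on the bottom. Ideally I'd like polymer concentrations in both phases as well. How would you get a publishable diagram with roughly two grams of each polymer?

I'd use the plate only for scouting and build the diagram from equilibrated, centrifuged samples. Turbidity falls as droplets settle, so your clear wells with a film are still two-phase.

- Dialyse and dry the polymers, then fix the pH, temperature, mixing order and 1:1 charge ratio. Working near pH 8.5 to 9 keeps polyacrylate almost fully charged.
- Bracket the boundary with 200 µL samples at five or six polymer concentrations, refining in 10 to 20 mM salt steps. Add salt before combining polymers, and confirm droplets by microscopy. Allow 300 mg of each polymer.
- For tie lines, run six salt levels in triplicate with about 60 mg of each polymer per tube, adjusted for charge balance. That uses roughly 1.1 g each. Equilibrate for 48 hours, centrifuge at controlled temperature, then separate and weigh both phases.
- Measure dense-phase water, polymer and salt by TGA, calibrated with known mixtures because sodium polyacrylate leaves ash. Without TGA, dry to constant mass and measure salt separately. For the dilute phase, organic carbon and total nitrogen give both polymers.

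Check mass balance, and show that a few samples are unchanged after a week and that the boundary agrees when approached from high salt. Save the remaining polymer for larger samples near the top of the diagram, where the dense phase can be scarce.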